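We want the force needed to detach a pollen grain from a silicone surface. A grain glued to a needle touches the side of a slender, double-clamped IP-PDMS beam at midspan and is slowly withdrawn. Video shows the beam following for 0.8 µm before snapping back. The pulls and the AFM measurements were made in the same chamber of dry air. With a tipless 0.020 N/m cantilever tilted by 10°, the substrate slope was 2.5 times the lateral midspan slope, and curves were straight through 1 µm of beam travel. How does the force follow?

A stiffness measured in air misleads when the beam is then used in liquid. Immersion can soften slender IP-PDMS about sixfold, with little more change from warming or two days in medium. Here, calibration and detachment both took place in the same dry air, so the measured stiffness applies as it stands.

First, consider the AFM pressing on the substrate. Only the cantilever yields. Allowing for its tilt θ, its effective stiffness along the direction of travel is k_e = k_c/cos²θ, and reaching a force F takes a travel of F/k_e.

Second, consider it pressing on the beam. The two act as springs in series, so the same force takes a travel of F/k_e + F/k. The ratio of the substrate slope to the beam slope is therefore S = 1 + k_e/k. Rearranging gives

k = k_c/[(S − 1)cos²θ].

Third, insert the readings. They give k = 0.020/(1.5 × 0.970), or about 0.014 N/m. The cantilever is well within threefold of this, so the two springs are suitably matched.

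Fourth, confirm that the calibration represents the pull. A single grain loads the middle of the beam along the lateral axis that was probed. Its 0.8 µm displacement lies within the straight part of the curve, and the beam recoils on release.

Finally, just before separation, the beam's restoring force balances adhesion. Thus

F = kδ ≈ 0.014 N/m × 0.8 µm ≈ 11 nN.

A bending calculation from the modulus might give a much lower stiffness, since it leaves out any prestress, but that would be no reason to alter a direct measurement. Nor is a large-deflection factor needed, because linearity was checked beyond the displacement used. Report a detachment force of about 11 nN in dry air.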